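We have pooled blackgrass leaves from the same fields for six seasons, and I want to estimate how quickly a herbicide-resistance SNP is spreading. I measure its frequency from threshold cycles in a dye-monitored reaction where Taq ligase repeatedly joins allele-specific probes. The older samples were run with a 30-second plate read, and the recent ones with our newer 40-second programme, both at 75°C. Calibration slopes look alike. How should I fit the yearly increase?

Remeasure the seasons under one programme before fitting anything. The longer read could itself create an apparent rise at low frequencies. Ligase appears to keep making false products during this hold, even 5–10°C above predicted probe Tms, and a ten-second extension can lift detection and quantification limits about threefold. Matching slopes will not expose that.

Here is the order I would work in.

1. Review the probes. On both strands, pair a Tm of 69–70°C with a shorter probe at 65–67°C, leaving the product's Tm at least 10°C above them.
2. Reamplify the archived DNA to plateau so that inputs match. Clean it with exonuclease I and phosphatase, heat-kill the enzymes, dilute 100- to 400-fold, and mix the reactions cold.
3. Begin with roughly 6 seconds of ligation at 54°C. Abandon the 40-second read, return to 30, and go towards 15 if acquisition stays dependable. This is your most important change.
4. Melt the product to locate the warmest read at which it remains double-stranded, and compare settings a degree apart. Watch the scatter, since a cooler read can damage quantification while barely affecting detection.
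5. Give each setting a standard series and about 25 known wild-type samples. Fit Ct = a + b × log10(frequency), and find the wild-type mean m and standard deviation s. Choose the setting that minimises 10^((m − k × s − a)/b), where k is 3 for detection and 10 for quantification. The evidence comes from very few conditions, so this also tells you how much timing matters for your SNP.
6. Verify known genomic blends, looking for a slope near one and an intercept near zero between estimated and true log frequencies. Redetermine both limits if timing changes again.

Now rerun all seasons, mixed across plates. Fit ln(p/(1 − p)) against year, where p is allele frequency, allowing for differences between fields. Treat values below the quantification limit as censored, because entering zeros or background estimates would distort the rate.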